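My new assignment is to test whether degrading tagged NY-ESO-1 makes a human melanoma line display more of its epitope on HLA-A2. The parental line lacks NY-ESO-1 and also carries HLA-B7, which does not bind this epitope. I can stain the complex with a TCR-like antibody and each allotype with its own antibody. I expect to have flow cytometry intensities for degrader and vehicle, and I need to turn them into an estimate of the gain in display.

The lab spreadsheet divides complex staining by total HLA-A2, and I should take that column out. In mouse BMC-2 macrophages, degrading one model antigen raises the total of the allotype that presents it. That isn't established for melanoma cells, but allowing for it costs me almost nothing. If HLA-A2 doubled, the division would halve my fold induction, and insisting on steady HLA-A2 could make me reject a specific response.

I need three lines, then: tagged, untagged and parental. Each gets degrader and vehicle over a time course that includes two hours, since the macrophage signal peaks about then. I'll stain separately for the complex, HLA-A2 and HLA-B7.

After subtracting stained parental fluorescence from the complex signal, I'll calculate 100 × (1 − vehicle/degrader), which is the percentage of the treated signal owed to the drug. Total HLA-A2 gets its own graph. I'll accept the gain as specific if parental totals, HLA-B7, and the abundance and presentation of untagged NY-ESO-1 all hold still.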